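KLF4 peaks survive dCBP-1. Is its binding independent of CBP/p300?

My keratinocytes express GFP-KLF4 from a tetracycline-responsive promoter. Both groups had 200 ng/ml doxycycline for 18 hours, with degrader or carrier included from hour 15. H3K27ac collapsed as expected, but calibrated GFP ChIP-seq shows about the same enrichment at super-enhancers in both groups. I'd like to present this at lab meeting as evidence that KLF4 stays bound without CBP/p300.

Best answer: That depends on how much GFP-KLF4 each group contained. A short dCBP-1 pulse can turn up an inducible transgene, and a larger pool binding more weakly can yield identical peaks. Spike-in calibration leaves that difference uncorrected. Nobody knows how general the effect is, so compare nuclear GFP-KLF4 on a quantitative blot at hour 18. If the degrader group has more, lower its doxycycline stepwise until the protein matches the carrier group, then repeat the ChIP, rechecking levels and degradation alongside. Peaks that survive that comparison would support independence over those three hours.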